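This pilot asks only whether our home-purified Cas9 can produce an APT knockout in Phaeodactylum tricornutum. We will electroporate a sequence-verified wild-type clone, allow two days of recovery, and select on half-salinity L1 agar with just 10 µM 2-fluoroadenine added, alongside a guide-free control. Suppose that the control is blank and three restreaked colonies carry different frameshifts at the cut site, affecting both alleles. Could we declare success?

Review: Spontaneous resistance is the natural objection, but distinct lesions at the intended site, with a blank control, answer it.

The design does depend on fresh mutants growing under selection, where an unhelpful medium can hide real edits. In this system, plates containing 5 µg/ml adenine recover substantially more knockouts and remain selective, by an unknown mechanism. Your plates may therefore miss some.

That loss would matter if you were estimating efficiency or interpreting empty plates. Your question is simply whether a knockout can be made, and missing colonies cannot undo the genotypes of those you hold. The stated result would establish success, with no need to repeat it on other agar. Proceed as written, and report the allele sequences as your evidence.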